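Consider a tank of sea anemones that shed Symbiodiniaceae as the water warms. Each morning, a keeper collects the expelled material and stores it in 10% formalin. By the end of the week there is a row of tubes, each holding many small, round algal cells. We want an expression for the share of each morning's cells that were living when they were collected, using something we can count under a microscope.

Suppose L living and D dead cells enter the fixative. If a fraction q of the dead still look whole, intactness gives (L + qD)/(L + D), an overestimate.

Formalin kills the L cells, yet they reportedly still exclude trypan blue, while the D cells absorb it. After five minutes in 0.16% dye, golden-brown counts therefore track L and blue counts track D. Hence brown/(brown + blue) estimates L/(L + D) from the existing tubes.

That premise has little published support, so verify that identically fixed and stored healthy symbionts stay brown and heat-killed ones turn blue.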